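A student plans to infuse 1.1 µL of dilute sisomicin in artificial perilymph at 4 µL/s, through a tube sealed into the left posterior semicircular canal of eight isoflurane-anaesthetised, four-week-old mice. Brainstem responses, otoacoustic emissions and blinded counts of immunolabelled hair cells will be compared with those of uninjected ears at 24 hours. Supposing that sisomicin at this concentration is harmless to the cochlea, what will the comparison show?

Let's list what the injected ear receives that the uninjected ear does not. Both share the isoflurane, fixation and labelling, and we have assumed that the drug is harmless. Properly made artificial perilymph should be benign too. That leaves the hole, the tube and the movement of fluid.

Opening the canal can cause a leak or local injury, but it is some distance from the cochlea, and careful canal injections can preserve hearing in mice. We would not expect the drilling alone to destroy many cochlear hair cells.

Now we put numbers on the infusion. Delivering 1.1 µL at 4 µL/s takes about 0.28 seconds. The mouse inner ear holds only roughly one to two microlitres, so we are adding something close to its whole fluid volume almost instantly. Gentle infusions run at roughly 0.1 to 0.5 µL per minute, while ours is 240 µL per minute, some 500 times faster or more. The seal prevents escape around the tube, bone cannot expand, and the narrow cochlear aqueduct cannot relieve that flow at low pressure. Flexible tubing may soften the pulse, but it would have to spread it over minutes to make it gentle. We should expect a pressure surge that can tear internal membranes or the round window, damage hair bundles and mix potassium-rich endolymph with perilymph.

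The injected ears will therefore most likely have raised brainstem thresholds, reduced or absent emissions and some hair cell loss, especially of outer hair cells, even with a harmless drug. At 24 hours, the functional loss may exceed what the counts suggest. Against uninjected ears, this would look like sisomicin toxicity. We should check whether the rate is a units error, deliver the volume over about five to ten minutes, and compare with ears given vehicle in the same way.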